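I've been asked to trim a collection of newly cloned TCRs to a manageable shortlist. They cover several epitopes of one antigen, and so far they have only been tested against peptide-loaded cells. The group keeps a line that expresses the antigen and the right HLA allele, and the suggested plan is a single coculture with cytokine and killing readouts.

One line could cost me every receptor against an epitope it displays poorly. Low expression may defeat modest avidity, and cell type may also matter. That warning comes from limited HBV evidence, so I'll check it in my system.

From the outset, I'll use two unrelated HLA-matched backgrounds expressing the whole antigen, include a high expresser, and pair them with antigen-negative controls. I'll hold silence against a TCR only where another receptor for that epitope responds specifically. If an entire epitope group stays silent, I'll improve the targets before cutting anyone's clones.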